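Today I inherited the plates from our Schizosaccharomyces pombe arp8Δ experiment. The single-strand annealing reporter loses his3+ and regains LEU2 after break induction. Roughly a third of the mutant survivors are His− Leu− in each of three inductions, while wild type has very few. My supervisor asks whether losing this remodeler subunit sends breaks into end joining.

I cannot answer from growth, because those colonies may contain rebuilt LEU2, and all three inductions would share that scoring error. The precedent is slim, but checking is cheap. I'll sequence twenty double negatives per strain, where available, from the nonselective plates, with parental and Leu+ controls. The fraction f with annealed junctions gives (His− Leu+ + f × His− Leu−)/total, which I'll correct for uninduced background. Only an actual end-joining junction earns that label. I'll also track cutting and product by qPCR, since this mutant may simply anneal late.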